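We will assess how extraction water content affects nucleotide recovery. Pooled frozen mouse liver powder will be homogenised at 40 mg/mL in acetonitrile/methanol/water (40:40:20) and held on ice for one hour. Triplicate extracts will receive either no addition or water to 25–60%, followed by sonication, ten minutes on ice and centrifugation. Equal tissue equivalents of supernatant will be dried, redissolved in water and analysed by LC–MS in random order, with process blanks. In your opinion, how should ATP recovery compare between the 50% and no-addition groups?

I first ask what 40:40:20 relies on. It suits dilute microbial or cultured-cell samples, where little precipitate forms and polar metabolites can stay dissolved. Liver at 40 mg/mL gives a substantial pellet of protein and salts. ATP is highly charged, binds magnesium and is poorly soluble in 80% organic solvent, so I expect a good share to sediment with that material. Adding water before centrifugation should release it.

My concern is that solvent doesn't irreversibly inactivate every liver enzyme. More water could carry phosphatases or adenylate kinase into the supernatant, where they might act after drying and redissolving. To reverse the comparison, though, they would have to consume more than the whole extraction gain. After an hour in strong solvent, with only ten minutes on ice at 50% water and most protein pelleted, I think partial loss is likelier than reversal, provided the redissolved samples stay cold and are run promptly.

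I therefore expect clearly higher ATP recovery at 50% water than with no addition, possibly severalfold as a rough estimate. I would read ADP and AMP alongside it and reinject an early sample at the end, since falling ATP with rising breakdown products would reveal residual activity.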